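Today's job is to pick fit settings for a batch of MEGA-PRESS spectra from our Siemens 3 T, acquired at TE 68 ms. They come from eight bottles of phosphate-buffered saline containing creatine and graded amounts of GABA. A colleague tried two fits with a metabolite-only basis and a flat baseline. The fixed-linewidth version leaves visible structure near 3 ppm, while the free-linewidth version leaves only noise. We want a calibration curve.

Is there any reason to doubt the cleaner fit? In brain spectra there would be. Macromolecules provide about half the 3.0 ppm signal there, and if the basis leaves them out, GABA can widen to cover them along with a nearby feature at 3.2 ppm. A small residual can then accompany a worse estimate.

These bottles hold only buffer, creatine and GABA. There are no macromolecules, and neither solute has a resonance at 3.2 ppm. The basis already describes what is in the sample, so the residual means what it normally does. The fixed width most likely just fails to match the actual lines.

I'll use the free-linewidth fit. I'll make the routine checks on phase, frequency alignment and creatine subtraction, and confirm that the fitted widths make sense for the shim. Then I'll regress the water-referenced GABA amplitudes on the prepared concentrations, look at linearity and the intercept, and send over the curve with its uncertainty and the settings I used.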